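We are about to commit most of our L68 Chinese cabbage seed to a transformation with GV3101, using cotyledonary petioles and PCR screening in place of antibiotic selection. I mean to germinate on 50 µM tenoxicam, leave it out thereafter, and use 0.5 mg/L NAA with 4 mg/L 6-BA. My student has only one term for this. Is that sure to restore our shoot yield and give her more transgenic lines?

Your timing is right, and you should expect more shoots, but neither full recovery nor extra lines is assured. In this system, germination on tenoxicam gives about 40% more total shoots, whereas the same dose during co-cultivation or shoot induction gives none extra. That only partly offsets the one to two thirds normally lost.

Use your 0.5 mg/L NAA in both co-cultivation and shoot induction. It gives about a quarter more shoots than 0.2 mg/L after inoculation, but the advantage disappears at 0.6 mg/L. Don't budget on the two gains adding up.

Only about 2% of unselected L68 shoots are transgenic, and extra shoots need not be extra lines. Build a comparison into her first batch. Germinate half the seed on tenoxicam and half on solvent alone for 4–5 days, then treat the explants identically. After 25–30 days on induction medium, count and genotype the shoots, recording each one's parent explant. Sow the remaining seed on tenoxicam if it delivers more independent transgenic shoots than the solvent does.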